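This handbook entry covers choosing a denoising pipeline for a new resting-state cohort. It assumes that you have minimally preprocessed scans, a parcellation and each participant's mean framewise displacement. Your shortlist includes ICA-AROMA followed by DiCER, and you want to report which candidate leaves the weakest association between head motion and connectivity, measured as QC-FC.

1. Repeat everything from the ICA onward about ten times, changing only the recorded seed. ICA's randomness survives pooling across participants, and DiCER amplifies it enough to reverse close rankings.
2. Verify that decompositions differ, and refit all later regressors, because reused outputs hide variation.
3. Calculate signed mean and median absolute QC-FC separately per repetition, because averaged matrices represent a different pipeline.
4. Publish each summary's mean and range, since a single run could fall anywhere in that spread. When a competitor lies inside it, describe the ranking as dependent on the run.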